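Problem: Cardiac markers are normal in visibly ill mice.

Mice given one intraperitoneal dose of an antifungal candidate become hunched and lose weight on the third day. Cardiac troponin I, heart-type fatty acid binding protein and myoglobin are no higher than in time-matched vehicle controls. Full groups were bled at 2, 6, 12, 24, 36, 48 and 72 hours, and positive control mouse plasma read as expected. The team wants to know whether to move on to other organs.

Action: Yes, move on. Normal markers in sick mice can mislead when nobody sampled the days between dosing and illness. The heart can release these proteins while animals look well, and blood levels can then settle even though damage remains. That gap would call for new groups at about 24 and 48 hours, plus 6–8 hours if possible.

Your schedule already covers that interval, so the ordinary reading holds and the experiment needs no repeat.

1. Plot individual values against the matching controls, giving troponin the most weight because the other two markers also come from skeletal muscle. Labs get mixed results on how long a rise lasts, so check each time separately instead of pooling them.
2. Report that there was no biomarker evidence of cardiac injury at the times sampled, and list those times.
3. Continue the usual search for the cause of illness with necropsy, blood counts, liver and kidney chemistry, and histology of the major organs.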